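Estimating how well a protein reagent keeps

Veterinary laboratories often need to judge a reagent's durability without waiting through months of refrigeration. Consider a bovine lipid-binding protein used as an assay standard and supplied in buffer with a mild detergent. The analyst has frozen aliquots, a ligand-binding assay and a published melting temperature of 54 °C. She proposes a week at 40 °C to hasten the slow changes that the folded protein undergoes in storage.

The apparent margin of 14 °C is dependable only if the melting temperature, Tm, applies to the same construct and formulation. Detergents that improve solubility can also promote unfolding, probably by binding newly exposed hydrophobic surfaces.

The effect can far exceed a few degrees. On a trimeric scaffold, the wild-type SARS-CoV-2 receptor-binding domain has a Tm near 49 °C without detergent and near 37 °C in 0.75% CHAPS. A standard 37 °C incubator leaves it about half unfolded, and a suitable hold is near 25 °C. That shift cannot simply be transferred to the bovine protein. Its attribution to CHAPS is likely but unconfirmed, and the sparse evidence for other proteins includes increases as well as decreases.

The analyst should therefore begin by measuring tryptophan fluorescence between 20 and 95 °C, both in the complete formulation and with detergent omitted. She plots the barycentric, or intensity-weighted, mean wavelength against temperature. The first transition begins where the trace leaves its baseline, and its steepest point marks Tm.

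She then chooses a temperature below that beginning, ordinarily 10–12 °C under the formulation's Tm. For a two-state protein, the proportion unfolded is 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), with T and Tm in kelvin and R = 8.314 J/mol/K. If the unfolding enthalpy ΔH were 300,000 J/mol, a five-degree margin would leave roughly one molecule in seven unfolded, and a ten-degree margin only a few in a hundred. Such a margin is unnecessary when denaturation is the aim.

Finally, she assays binding on days 0, 1, 3 and 7 alongside material stored at −70 °C. A prompt decline is reason to lower the temperature. Preserved binding needs cautious interpretation, since cooled samples may refold. Aggregation is also a poor guide to folding, as function can fade well before aggregates appear.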